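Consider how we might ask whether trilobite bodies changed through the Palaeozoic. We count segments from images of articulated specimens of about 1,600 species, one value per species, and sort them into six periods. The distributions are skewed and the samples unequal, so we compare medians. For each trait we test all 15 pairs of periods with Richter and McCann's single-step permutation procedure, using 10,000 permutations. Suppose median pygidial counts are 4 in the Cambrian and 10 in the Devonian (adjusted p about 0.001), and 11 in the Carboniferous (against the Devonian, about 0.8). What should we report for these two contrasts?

My first question is whether the single-step correction hides anything. It judges each contrast against the largest median difference across all pairs, so noisy, sparsely sampled periods raise the bar, and a step-down version would have more power. But that could only strengthen the six-segment contrast. The other would have to fall from 0.8 to below 0.05, about sixteenfold. With roughly 270 species per period on average, fewer in the late Palaeozoic, and widely spread integer counts, a median can easily move one segment by chance. Step-down testing would also retain the other closely matched pairs, so I doubt it would change the decision.

Do the permutations run out of resolution? A p of 0.001 represents about ten exceedances in 10,000, with a simulation error of roughly 0.0003, which is nowhere near enough to matter.

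I would report that median pygidial count was higher in Devonian than Cambrian species, 10 versus 4 (adjusted p about 0.001), and that no difference was detected between the Carboniferous and Devonian, 11 versus 10 (adjusted p about 0.8). I would name the procedure and give sample sizes and intervals, without claiming that the latter two periods were identical.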